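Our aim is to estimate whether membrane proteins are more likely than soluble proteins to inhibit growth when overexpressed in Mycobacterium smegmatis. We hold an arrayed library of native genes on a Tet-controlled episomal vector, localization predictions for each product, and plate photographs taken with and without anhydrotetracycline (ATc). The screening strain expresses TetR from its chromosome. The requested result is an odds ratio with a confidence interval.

The odds ratio depends on correct labels, which we will establish first. Induced cells can make less protein than cells without TetR, even with more ATc or less repressor. Inhibitors needing high expression may thus appear negative. If misses are concentrated in one protein class, they could create or conceal an association.

1. We will electroporate every construct, in equal amounts, into a common batch of TetR-free cells. Controls will be empty vector, a known inhibitor and no DNA. Parallel transformations of the same preparations into uninduced TetR cells must give normal yields.
2. From dilutions on selective agar, we will compute colonies per microgram and divide by the same host's empty-vector value. Transformations will be repeated independently.
3. The initial threshold for inhibition will be 0.01, because harmless constructs can transform about tenfold less well. We will refine it from replicate scatter and repeat ambiguous cases before examining localization.
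4. TetR transformants will be spotted in tenfold dilutions across 0 to 50 ng/mL ATc, with intermediate doses ranking potency. Any liquid sampling will occur within hours to limit takeover by cells with lost or rearranged plasmids.
5. Reproducible inhibition against empty vector in either assay will earn a positive label, annotated if seen only without TetR. A negative label will require normal repressor-free transformation and growth, plus no effect of induction.
6. Negatives will have their promoter and insert sequenced from repressor-free colonies. Influential negatives in both classes will undergo tagged-protein Western blots beside a known inhibitor, as transcript does not establish protein abundance.
7. We will calculate (membrane positives × soluble negatives) ÷ (membrane negatives × soluble positives), with an exact 95% interval.

Evidence on induction miss rates is too sparse to justify a borrowed correction, so we will report our own. Conclusions will apply at the expression achieved and will not separate death from arrest.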